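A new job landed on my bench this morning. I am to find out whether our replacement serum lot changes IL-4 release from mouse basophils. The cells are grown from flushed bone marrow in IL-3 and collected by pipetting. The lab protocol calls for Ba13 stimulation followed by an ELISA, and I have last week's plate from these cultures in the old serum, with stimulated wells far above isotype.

Do I need a different trigger? Ba13 can fail to release cytokines in enzyme-digested mouse lung, where I would choose MAR-1 against FcεRIα and sample at 3 hours. Even that varies between labs and needs a local check. But my cells are marrow cultures, and they already respond to Ba13, so the concern does not apply. I'll follow the protocol as written, split one culture between the serum lots, and run Ba13 and isotype wells in each. Then I'll compare IL-4 after subtracting each lot's isotype value.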